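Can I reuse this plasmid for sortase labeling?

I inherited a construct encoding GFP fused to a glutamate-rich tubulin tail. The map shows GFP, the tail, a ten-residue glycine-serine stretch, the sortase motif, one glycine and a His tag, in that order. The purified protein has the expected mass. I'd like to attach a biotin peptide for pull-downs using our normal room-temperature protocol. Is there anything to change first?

You can use it as it is. A glutamate-rich tail becomes a concern when its acidic residues sit immediately before the motif, where they can hold back ligation despite being disordered. On your map, the ten residues leading into the motif are all glycine or serine. That already separates the tail from the site the enzyme recognizes, and you have the usual trailing glycine too. There is no reason to reclone.

Go ahead with your normal protocol, trying a small aliquot first as you would with any new substrate. Use the same biotin peptide concentration you plan for the full batch, because a modest excess can react more slowly or less completely than a large one.

Check progress by intact mass, starting at about half an hour. Divide the deconvoluted area of the biotinylated species by the total for biotinylated, unreacted and hydrolyzed protein, grouping adduct peaks with the species they came from. Once that fraction flattens, you have your incubation time. Scale up, and remove the enzyme and free biotin peptide before adding beads.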